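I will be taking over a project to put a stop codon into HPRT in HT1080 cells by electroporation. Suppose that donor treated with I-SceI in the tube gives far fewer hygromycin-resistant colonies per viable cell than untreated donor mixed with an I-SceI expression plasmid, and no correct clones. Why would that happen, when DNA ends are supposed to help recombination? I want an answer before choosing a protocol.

That pattern is what I should expect here. Previously cut donor makes about a third as many resistant colonies, and a smaller portion of them are targeted. Ends do help, since providing I-SceI in the cell lifts targeting by a circular donor about tenfold.

Why ends made beforehand serve less well remains unresolved. The linear molecules might be broken down sooner, or fewer might get into the nucleus. Colony counts cannot distinguish those ideas. The two mixtures could also differ in total DNA, so before attributing the lower yield to linearity itself, I would top up the digested sample with empty vector and compare colonies per viable cell.

Choosing a protocol does not require the explanation. I will keep the cut between 0.5 and 1.2 kb from the stop codon, because edits close to it often fail to persist, and sequence every targeted clone. I am going with 10 micrograms of circular donor and 12.6 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL.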